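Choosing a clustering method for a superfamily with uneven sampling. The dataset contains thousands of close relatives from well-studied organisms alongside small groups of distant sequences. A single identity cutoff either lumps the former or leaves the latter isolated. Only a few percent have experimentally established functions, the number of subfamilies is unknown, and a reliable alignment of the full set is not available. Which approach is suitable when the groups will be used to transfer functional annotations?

Use a sequence similarity network, reduce its redundancy, and cluster it with MCL, then validate each group with its own alignment and tree. This needs neither a global alignment nor a preset number of subfamilies, and it responds to local connectivity better than one identity cutoff does.

1. Collapse close relatives at about 90% identity with CD-HIT or MMseqs2 so that well-studied organisms do not dominate. Retain every experimentally characterised sequence, and set fragments aside.

2. Search all against all with BLASTP or DIAMOND in ultra-sensitive mode, starting at an E-value of 1e-5 and 70 to 80% coverage of both sequences. Raise the hit limit so that close relatives cannot crowd out distant ones. If architectures vary, use the shared domain.

3. Weight edges by bit score normalised to self-score, and try inflation values of 1.4, 2, 3 and 4. Prefer groups that persist across settings and separate known functions, keeping some characterised proteins out of the tuning as a test.

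4. Align each group with MAFFT, build a tree with IQ-TREE, and make a profile HMM. Use the profiles to place fragments and isolated sequences, requiring a clear margin over the second-best match.

5. Transfer a function only within a supported clade whose characterised members agree and whose key residues are conserved. Use experimental evidence only, since database descriptions often repeat earlier errors. Groups without it should remain "function unknown", and substrate specificity needs stronger support than general reaction type.

If no inflation value suits both dense and sparse regions, try HDBSCAN or superparamagnetic clustering on a nearest-neighbour graph, since both can select groups at different scales. With the latter, reclustering everything with more neighbours picks up distant sequences but can spoil established groups, probably by blurring their boundaries. Raise the count in stages instead (2, 6, 20, 64, then all), each time freezing the finest clusters and carrying forward one central member of each with the unassigned sequences. This preserves early mistakes and does not always improve accuracy, so compare against a fixed count, scoring previously and newly clustered proteins separately.

EFI-EST with Cytoscape is the easier choice for manual exploration, and comparing predicted structures with Foldseek helps when distant groups have almost no sequence hits.

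For bacterial proteins, check gene neighbourhoods too. A change in conserved neighbours within one cluster is often the first sign that it contains two functions.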